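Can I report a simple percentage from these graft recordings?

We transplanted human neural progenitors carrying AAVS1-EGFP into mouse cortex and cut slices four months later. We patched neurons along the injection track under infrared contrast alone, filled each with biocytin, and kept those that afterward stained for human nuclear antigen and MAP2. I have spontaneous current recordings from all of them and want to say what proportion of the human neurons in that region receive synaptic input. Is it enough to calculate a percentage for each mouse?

Yes. For each mouse, divide the number of confirmed human neurons with synaptic currents by the number with an acceptable recording. Then summarize across mice with a confidence interval, treating the animal as the replicate.

With an EGFP line, it is worth asking how the cells were picked. A reporter can switch off as progenitors become neurons, even at AAVS1. If that happens preferentially in mature cells, someone who aims the pipette at green cells will miss well-connected neurons and report too low a percentage.

You picked cells under infrared contrast and established their origin by staining. A neuron that had lost its EGFP was therefore just as eligible as one that had kept it. There is no need to count fluorescent cells or adjust your estimate for them.

In the methods, describe your selection procedure, the region sampled, the recording duration and the threshold for detecting events. Call the outcome "synaptic input" without assigning it a source, because spontaneous currents can come from either mouse neurons or other grafted cells.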